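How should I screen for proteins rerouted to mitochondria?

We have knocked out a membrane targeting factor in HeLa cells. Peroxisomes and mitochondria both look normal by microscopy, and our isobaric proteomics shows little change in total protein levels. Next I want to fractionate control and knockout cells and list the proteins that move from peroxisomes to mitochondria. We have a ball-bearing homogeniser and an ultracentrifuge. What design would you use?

Most people would load an 8–18% iodixanol gradient, but your two organelles may settle at similar densities there. A protein could then switch location with hardly any change in profile.

Try finely stepped differential centrifugation. It can pull these profiles well apart, probably because mitochondria tend to be bigger and pelleting speed rises with the square of diameter. Cross-contaminated pellets are fine provided the proportions differ reproducibly.

Use your homogeniser gently, with isotonic sucrose and no detergent. After a 200 × g clearing spin, collect nine pellets, working up to roughly 120,000 × g, and save the final liquid. Label each replicate's ten fractions as one multiplex and divide every protein's values by their total. Look for consistent movement from the peroxisomal towards the mitochondrial markers, using each genotype's own markers.

Verify hits by imaging, since ER can resemble peroxisomes and lysosomes can resemble mitochondria. ER/plasma membrane is the other awkward pair. Reports are mixed across labs, so confirm marker separation in a small run of both genotypes first.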